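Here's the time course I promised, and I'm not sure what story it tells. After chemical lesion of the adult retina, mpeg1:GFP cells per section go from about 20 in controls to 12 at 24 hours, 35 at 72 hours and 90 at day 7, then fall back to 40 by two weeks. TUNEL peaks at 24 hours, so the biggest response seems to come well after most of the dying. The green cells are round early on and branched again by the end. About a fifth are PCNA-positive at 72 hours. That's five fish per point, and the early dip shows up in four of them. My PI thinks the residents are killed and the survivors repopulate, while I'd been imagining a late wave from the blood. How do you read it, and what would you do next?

I'd first suspect that the early counts are too low. For the first three days or so after a destructive retinal lesion, many apparent macrophages can lack mpeg1 reporter signal, even though it marks essentially every leukocyte in controls. Recruits may be slow to turn it on, or activated residents may turn it down. Your dip therefore needn't mean killing, and part of the late rise could be cells turning green. This is clearest for mpeg1:mCherry, so check it in your GFP line.

Stain spare sections from every time point for L-plastin, and count each intact nucleus surrounded by positive cytoplasm, green or not. Report cells per 100 µm of retinal length, by layer, since swelling distorts area, and give the GFP-negative fraction separately. L-plastin labels other leukocytes too, so check neighbouring sections with Mpx for neutrophils and H&E for macrophage morphology. If L-plastin counts hold up or rise at 24 hours, the response starts earlier than your curve suggests. If they fall too, confirm it in flat mounts and look for death at 6 and 12 hours. Score only the cell's own nucleus, because phagocytes are full of other cells' TUNEL-positive DNA.

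Neither these counts nor GFP status can separate your model from your PI's. Local proliferation could supply much of the rise, since even 12 to 90 takes only three doublings in six days, plausible with a fifth of the cells PCNA-positive. However, recruited macrophages divide too, and either population can be round and then branch. If the late peak holds, it isn't odd, since debris outlasts TUNEL staining and these cells also take part in regeneration.

The deciding experiment is to mark residents before the lesion. If you can get a photoconvertible line such as mpeg1:Dendra2, convert through the pupil, check completeness in a few fish, and collect at days 1, 2, 3 and 5. Co-stain for L-plastin in far red, because recruits may have neither colour. Mostly red cells would support resident repopulation, while an abrupt arrival of cells without red would support recruitment. Division dilutes the red, so early samples are the most trustworthy. Labelled kidney marrow transplants are the harder fallback, and irradiation can itself encourage entry.

Meanwhile, repeat with eight or so fish per point, vehicle-injected controls, and added samples at days 2 and 5. Give EdU at 48 hours, collecting some fish four hours later and the rest at day 7, to see where division starts and whether those cells persist. Watch the optic nerve head and vitreal vessels, where early L-plastin-positive clusters would suggest entry.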